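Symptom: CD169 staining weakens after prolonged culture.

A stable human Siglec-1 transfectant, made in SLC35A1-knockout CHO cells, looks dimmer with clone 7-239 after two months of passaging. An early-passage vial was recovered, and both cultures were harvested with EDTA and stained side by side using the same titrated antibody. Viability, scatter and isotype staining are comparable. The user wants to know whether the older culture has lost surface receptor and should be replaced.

**Likely cause:** Surface expression has declined, commonly through transgene silencing or overgrowth by low expressers.

**Reasoning:** When cultures differ in sialylation, 7-239 can give different signals from equal amounts of Siglec-1, because neighboring sialic acids mask the receptor. Such comparisons call for 7D2 as an abundance reference. This host, however, lacks the Golgi CMP-sialic acid transporter SLC35A1, so neither passage makes the masking ligands. The weaker staining can be taken at face value, without neuraminidase or another clone.

**Action:**

1. Overlay the live, single-cell histograms from both passages.
2. Set a positive gate using the isotype control and compare the percentages. A new negative peak indicates that a subpopulation has stopped expressing the receptor.
3. For a uniform shift, estimate the fraction of expression retained as (late median − late background) / (early median − early background).
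4. If a repeat staining agrees and expression is too low for your assay, return to the early stock or sort the positive cells.
5. Maintain selection and set a passage limit.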